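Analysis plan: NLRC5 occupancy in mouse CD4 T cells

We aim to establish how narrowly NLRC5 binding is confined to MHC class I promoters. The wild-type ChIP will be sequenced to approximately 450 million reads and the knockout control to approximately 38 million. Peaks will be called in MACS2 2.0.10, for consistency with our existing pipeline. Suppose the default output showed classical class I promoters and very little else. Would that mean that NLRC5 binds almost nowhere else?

We will not draw that conclusion from the default output alone. With this factor, caller and shallow control, a library exceeding 300 million reads gives only about half as many peaks as 30-million-read subsets, and the omissions include true targets. The cause may be the scaling between unequal libraries or absolute depth itself. The following analysis reduces both.

1. We will draw five random subsets of 30 million reads from the ChIP library, each with a different seed.
2. We will call peaks on every subset and on the full library, always using the same knockout control and default settings (q = 0.05).
3. We will overlap the coordinates and tabulate peaks that recur among subsets but are absent from the full call. This is the central comparison, because it shows which sites the deep call may be dropping.
4. We will test those sites by ChIP-qPCR in wild-type and knockout cells, or in a biological replicate. Agreement among subsets is insufficient, since they carry the same library artifacts. Confirmation will show that the full call is losing sites, and we then expect the subsets to give about as many peaks as a replicate of ordinary depth.
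5. We will inspect the tracks at likely targets, where weak binding can remain uncalled.
6. To see whether the threshold hides reproducible peaks, we will call the subsets again at p = 0.001, with the to-large and no-model settings and a shift size of half the estimated fragment length. We will filter all ten pairs at an irreproducible discovery rate of 0.01, although this cannot prove the list complete.

If the full call contains every recurring subset peak, we will retain it and use all the reads. If it lacks recurring peaks that we confirm, we will build the final list from the subsets and judge the breadth of NLRC5 binding from that list.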